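An immunologist might reasonably assume that two preparations of the protein alpha-1-antitrypsin, matched for concentration and buffer, are equivalent. Yet fluid from blood cells treated with one dampens an inflammatory signal, while another preparation achieves little. Purification probably leaves a sulfur-containing group on the protein in different states.

Microbiologists have their own version. Two commercial oxidase tests can agree on standard control bacteria but, for unknown reasons, disagree on Stenotrophomonas maltophilia, leading software to misname it. In each field, supposedly equivalent products part company on something that routine checks never examine.

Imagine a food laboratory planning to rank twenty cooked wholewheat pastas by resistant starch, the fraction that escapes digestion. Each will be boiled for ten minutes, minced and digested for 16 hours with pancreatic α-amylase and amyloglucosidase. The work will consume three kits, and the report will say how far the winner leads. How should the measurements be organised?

This job outlasts a package of reagent, and any unlisted difference in the replacement can pass for a difference between samples. The amylase is the counterpart of the protein preparation, kit controls of the obliging bacteria, and pasta possibly of the awkward species. A recipe could win through its enzyme, and labelled activity wouldn't reveal which was favoured.

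Cooked foods remain untested. With wheat wholemeal, however, a change of α-amylase lot alone can double the result, barely touching controls or purified starch, and it moves some flours more than others.

The laboratory should therefore reserve one lot for all twenty pastas, testing three independent preparations of each on a dry-weight basis. It should then repeat the leading comparisons with a second lot, changing nothing else, and announce only a lead that both support.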